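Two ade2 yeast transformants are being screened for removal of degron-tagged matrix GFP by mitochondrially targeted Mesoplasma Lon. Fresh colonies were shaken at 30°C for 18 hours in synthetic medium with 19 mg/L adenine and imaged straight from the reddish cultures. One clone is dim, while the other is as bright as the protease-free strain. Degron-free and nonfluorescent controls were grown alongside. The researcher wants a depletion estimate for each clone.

Measured fluorescence is the sum of background and the GFP left after synthesis, import, dilution and degradation. Let B be the signal from nonfluorescent cells and G the reporter signal without protease. The protease-free control then reads C = B + G. If the protease lowers the reporter level by a fraction f, a test clone reads T = B + (1 − f)G. Eliminating G gives

f = 1 − (T − B)/(C − B).

In ade2 yeast, f can be near zero for a sound construct if the cells still have ample adenine, as in exponential or heavily supplemented cultures. These cultures spent 18 hours in 19 mg/L adenine and turned red, so that explanation does not apply. The ordinary reading holds, and no change of medium is needed.

Calculate f from mean cell intensities at identical exposures, and check that degron-free GFP remains bright. Keep the dim clone. The bright one shows little or no depletion, so check its protease integration, expression and degron, or discard it.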